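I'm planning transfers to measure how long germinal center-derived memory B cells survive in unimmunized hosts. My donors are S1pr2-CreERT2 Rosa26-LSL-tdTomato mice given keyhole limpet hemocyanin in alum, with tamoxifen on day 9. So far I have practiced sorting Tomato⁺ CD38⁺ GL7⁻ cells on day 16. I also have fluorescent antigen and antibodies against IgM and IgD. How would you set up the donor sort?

Change the donors first. Your driver also catches activated B cells that turn into memory outside germinal centers, and these could be half your graft however long you delay tamoxifen. You can distinguish them because they have usually divided much less.

Breed S1pr2-CreERT2 with Vav-tTA, Col1a1-tetO-H2B-mCherry and Rosa26-LSL-ZsGreen, dropping tdTomato because it overlaps with mCherry. Shut off mCherry production on day 6 with 2 mg intraperitoneal doxycycline, followed by six days at 1 g/L in 5% sucrose water. Keep your other dates. From live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets, transfer the mCherry-low fraction, judged against that donor's dim germinal center cells and bright follicular cells.

Leave out the antigen, which can enrich the cells you want removed. Leave out isotype gates too, since about half your target is unswitched. If breeding is impossible, transfer Tomato⁺ IgM⁻ IgD⁻ memory cells and draw conclusions only about switched memory.

Division is only a proxy, and not every lab sees the same thing. Reserve an aliquot to verify greater mutation, CD80 and PD-L2 levels in the low fraction.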